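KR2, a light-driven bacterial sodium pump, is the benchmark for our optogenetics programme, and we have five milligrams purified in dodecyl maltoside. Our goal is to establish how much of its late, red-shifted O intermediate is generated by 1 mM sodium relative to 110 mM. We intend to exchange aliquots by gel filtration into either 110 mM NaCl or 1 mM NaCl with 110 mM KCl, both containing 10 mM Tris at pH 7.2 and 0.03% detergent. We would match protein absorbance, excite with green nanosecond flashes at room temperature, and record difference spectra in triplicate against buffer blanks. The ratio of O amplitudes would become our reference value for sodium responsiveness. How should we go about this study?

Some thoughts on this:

The amount of O that accumulates depends on how quickly sodium enters after the flash relative to how quickly O decays. At 1 mM, entry is slow and the signal will be small, so minor contributions from anything else in that buffer could matter.

Sodium contamination is one candidate. Our 110 mM KCl is about 8.2 grams per litre, so even 0.01% sodium by weight would add only about 0.04 mM. That is four percent of the intended concentration, too little to change the interpretation.

Protons compete with sodium too, and KR2 takes them up thousands of times more readily at equal concentration. At pH 7.2 they are about 60 nM, so they could divert some molecules from the sodium cycle. However, that competition is part of the real response at this pH, and it does not invalidate a reference defined there.

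Potassium is meant simply to maintain ionic strength, since KR2 pumps protons in KCl. Yet a lack of appreciable potassium transport does not mean that potassium never enters or affects the photocycle, and we would be supplying it in 110-fold excess. If it were only one percent as effective as sodium at generating O, it would act like another 1.1 mM sodium, rivalling the contribution we want to measure, though laboratories differ on whether potassium generates any O. It could also obstruct sodium entry and lower the signal. Buffer blanks contain no protein and would reveal neither effect, while subtracting a KCl-only spectrum would assume that competing ions contribute additively. The proton cycle can itself add some red-shifted absorbance.

The main risk is thus that we credit sodium with a signal partly set by the background. Its size is uncertain, but it is plausible enough to change the design. We should replace KCl with the chloride of a bulky cation, N-methyl-D-glucamine, at matched ionic strength, and record KR2 in that buffer without added sodium as our baseline. We can then run the flashes as proposed and report the ratio of sodium-dependent increases in O.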